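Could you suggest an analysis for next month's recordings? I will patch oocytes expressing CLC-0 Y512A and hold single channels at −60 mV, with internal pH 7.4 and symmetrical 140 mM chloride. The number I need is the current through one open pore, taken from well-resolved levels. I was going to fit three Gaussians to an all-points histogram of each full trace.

Your histogram will do the job. Y512A's frequent extra closures of both pores cause trouble when you want fast-gate open probability or opening rate, because brief ones get counted as fast gating. For that work I would suggest C212S and excluding zero-current events over 50 ms.

You are measuring amplitude, however. Extra closures make the zero-current peak larger without changing the distance between peaks. Keep Y512A and the full traces, fit your three Gaussians, and report the mean spacing between adjacent peaks as the single-pore current.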